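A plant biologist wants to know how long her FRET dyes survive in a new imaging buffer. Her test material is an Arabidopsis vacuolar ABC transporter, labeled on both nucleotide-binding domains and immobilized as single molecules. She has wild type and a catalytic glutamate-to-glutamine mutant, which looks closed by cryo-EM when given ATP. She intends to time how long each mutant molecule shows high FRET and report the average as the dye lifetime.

**1. What would a quick average get wrong?**

It would count every reopening as a dead dye. Cryo-EM shows which state is common, but a mostly closed molecule may still open often. The mutant can escape by reversing closure, and if hydrolysis is normally fast and the two opening rates are similar, it stays closed no longer than wild type. Should closures last 30 seconds and dyes 100, she would report 1/(1/30 + 1/100), or about 23 seconds. The mutation holds some transporters shut for tens of minutes, so she must find out how hers behaves.

**2. What should she prepare and record?**

Her plan needs persistence, so she should test two traps against a control. The samples are mutant, wild type with 1 mM orthovanadate, and untrapped wild type, each with 5 mM Mg-ATP and saturating substrate. Vanadate belongs with wild type because it captures ADP after hydrolysis, although it leaves some transporters largely open.

She should preincubate through many turnovers. Ten to twenty minutes is an untested guess, so she should check fresh fields until the high-FRET fraction levels off. With ligands still present, she should record for longer than the untrapped closed dwell. Frames of 300 ms at low power are a reasonable start, though they can hide brief openings. These settings suit MRP1 and may need adjusting.

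**3. How does she get a trustworthy lifetime?**

She should report molecules that never close in long recordings and omit them from kinetics. For each sample, she then measures closed occupancy and dwell time. Reversible FRET drops are openings, whereas irreversible signal loss gives k_bleach. The corrected dwell follows from 1/τ_closed = 1/τ_observed − k_bleach.

A trap qualifies only if it clearly outlasts the control and exp(−t/τ_closed) remains high over her recording time t. If neither qualifies, she can censor closed segments at opening. The dye lifetime is then the total time observed closed divided by the number of bleaching events during that time.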